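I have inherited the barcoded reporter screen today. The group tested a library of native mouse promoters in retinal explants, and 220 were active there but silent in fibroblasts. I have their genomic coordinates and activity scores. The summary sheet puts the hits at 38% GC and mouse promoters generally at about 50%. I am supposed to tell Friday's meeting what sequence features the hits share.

A quick answer could wrongly leave out homeodomain proteins. My instinct is to use GC-matched controls, but those proteins bind short AT-rich sites, which such controls contain in abundance. A modest real excess might never surface in a search over every possible motif. Selecting promoters by reporter activity doesn't change that.

So I'll give MEME a model of the hits' genomic neighbourhoods, then a model of all mouse promoters, leaving the other settings alone. I'll take the union, since switching backgrounds can lose motifs as well as gain them.

How will I know I haven't just rediscovered AT richness? I need three separate checks, adjusted for how many candidates I try. I'll see how rarely 10,000 dinucleotide-preserving shuffles reach each observed count. Using the coordinates, I'll test whether the nearest 200 bases hold more sites than the preceding 200, with a one-sided binomial at 0.5. Finally, I'll fetch conservation scores and use a rank-sum test to ask whether sites exceed other promoter bases.

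Even then, I can't exclude rare or degenerate sites.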